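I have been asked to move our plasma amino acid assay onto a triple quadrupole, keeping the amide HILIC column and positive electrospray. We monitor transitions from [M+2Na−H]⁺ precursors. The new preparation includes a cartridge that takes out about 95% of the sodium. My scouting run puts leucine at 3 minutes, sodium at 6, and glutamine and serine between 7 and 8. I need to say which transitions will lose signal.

Glutamine and serine elute just behind sodium, where its tail suppresses ionization. That happens in the source, whichever analyser follows. Adduct area scales roughly as recovery × ionization efficiency × adduct fraction, so I should not assume that everything falls. These two may well grow, because efficiency recovers while leftover sodium still forms adducts. I expect a loss only for early, less polar leucine. The explanation is unproven, so I will compare absolute areas in matched extracts and check suppression at each retention time by infusing labelled analytes after the column.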